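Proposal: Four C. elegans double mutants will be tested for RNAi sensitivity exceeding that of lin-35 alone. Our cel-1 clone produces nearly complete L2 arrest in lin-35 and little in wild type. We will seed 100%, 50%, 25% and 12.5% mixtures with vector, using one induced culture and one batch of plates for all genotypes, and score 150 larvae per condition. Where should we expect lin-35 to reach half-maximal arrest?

Review: Uneven induction is the familiar concern, but sharing a culture and a plate batch takes care of it.

My concern is that the series assumes a gradual decline from a saturated reading. Saturation can conceal a very narrow margin over a threshold, in which case the decline is early and sudden.

Given its weakness in wild type, cel-1 probably leaves lin-35 with just such a margin. I expect the midpoint to fall between your first two mixtures, where you would never see it. The doubles' extra sensitivity could be lost in the same gap.

Arrest in lin-35 can be as low as about 5% with two-thirds of the cel-1 culture still present. The evidence is limited, so pilot 100%, 85%, 75%, 67% and 50%, with culture densities matched. Please also drop the half-maximal requirement, which a test for enhancement doesn't need. Adopt the strongest mixture giving roughly 5–20% arrest, and compare each double with both of its single mutants there.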